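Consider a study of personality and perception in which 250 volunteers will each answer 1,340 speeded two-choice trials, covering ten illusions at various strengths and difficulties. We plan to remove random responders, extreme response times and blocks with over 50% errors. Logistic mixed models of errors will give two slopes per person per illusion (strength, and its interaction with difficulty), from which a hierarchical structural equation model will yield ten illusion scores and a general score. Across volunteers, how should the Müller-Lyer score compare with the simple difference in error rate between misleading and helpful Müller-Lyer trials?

Let's follow a susceptible volunteer through the pipeline. They make extra errors on misleading trials and few on helpful ones, which gives us both a large error difference and a steep strength slope. With about 134 trials per illusion, both measures draw on the same responses.

Could we lose that person at cleaning? A strong illusion can push misleading trials below chance. But if the trial types are balanced and helpful errors run at 5%, misleading errors must exceed 95% for the block to cross our cutoff. We might trim the most susceptible tail, which is worth counting, but that narrows both measures without reordering the people who remain.

Next we convert to log odds. Going from 1% to 10% errors is about the same logistic step as going from 10% to 55%, so baseline accuracy can shuffle rankings. However, partial pooling restrains slopes driven by a few rare errors, and Müller-Lyer should produce large differences in misleading errors for both measures to detect.

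Finally, the structural model blends strength with the interaction and borrows from the other illusions, leaving some Müller-Lyer information behind. To break the agreement, those other inputs would have to dominate. That is unlikely if the strength slope loads well and we use the full illusion factor.

We should therefore expect a clear positive correlation, roughly 0.6 to 0.9 as an estimate, once the factor is oriented so that higher means more susceptible. The two will rank volunteers similarly, though their units differ, and their agreement is not independent validation because they share the same trials.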